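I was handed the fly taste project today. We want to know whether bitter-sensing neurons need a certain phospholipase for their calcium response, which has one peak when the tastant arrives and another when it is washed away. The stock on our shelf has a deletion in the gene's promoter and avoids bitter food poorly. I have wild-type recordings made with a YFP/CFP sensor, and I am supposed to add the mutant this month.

Poor avoidance doesn't tell me that these cells have lost all of the enzyme. If a peak survived, I couldn't say whether it ran on leftover protein or another pathway. I remember worm AFD neurons, whose late CO2 rise grows in the promoter mutant tax-2(p694) yet disappears in the null, ot25, although both still respond in some way.

So my first job is to get a true null, sequence both alleles, and cross the same sensor into each. The null will decide what is required.

I also need to look at what drives the sensor. In the worm, gcy-8 promoter activity falls in the null, and my driver might have a similar dependence. I'll genotype faint flies too, measure resting brightness, and lengthen exposures if necessary, with wild type at matching settings.

Each peak gets its own (Rf − R0)/R0, using the ratio just before that transition as R0 and the ratio around the peak as Rf. One overall maximum could hide the loss of the smaller peak. Before writing "absent," I'll check that a normal peak would clear the null's noise.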